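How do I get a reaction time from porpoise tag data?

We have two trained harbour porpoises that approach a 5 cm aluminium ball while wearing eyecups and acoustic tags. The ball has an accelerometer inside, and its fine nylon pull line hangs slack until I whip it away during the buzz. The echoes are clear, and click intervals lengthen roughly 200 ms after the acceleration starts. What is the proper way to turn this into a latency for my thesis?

Move your time zero first, because about half of that 200 ms may belong to the rig. Your nylon has to tighten and swing the tie point round before the ball leaves. The accelerometer feels this, but the echo hardly changes.

Filter the audio to 100–250 kHz, take Hilbert envelopes and display one column per click, with range equal to half the echo delay times sound speed. When the ball outruns the porpoise, at roughly 1 m/s, its trace forms a V. Use the apex as zero, discarding gradual or hidden turns.

Your latency is the earliest 50 ms bin after the apex with an above-chance proportion of interval increases. Get chance by transferring buzz-start-to-apex delays between 1,000 random pairs of trials. Keep the accelerometer for pull strength, taking gravity-corrected RMS over 500 ms from the first transient.

Don't simply subtract 100 ms. Measure your own lead and check that echo strength and slope stay nearly constant through it. The apex can run late, so if turns are rounded or responses reach back to zero, also quote latency from the first slope change.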